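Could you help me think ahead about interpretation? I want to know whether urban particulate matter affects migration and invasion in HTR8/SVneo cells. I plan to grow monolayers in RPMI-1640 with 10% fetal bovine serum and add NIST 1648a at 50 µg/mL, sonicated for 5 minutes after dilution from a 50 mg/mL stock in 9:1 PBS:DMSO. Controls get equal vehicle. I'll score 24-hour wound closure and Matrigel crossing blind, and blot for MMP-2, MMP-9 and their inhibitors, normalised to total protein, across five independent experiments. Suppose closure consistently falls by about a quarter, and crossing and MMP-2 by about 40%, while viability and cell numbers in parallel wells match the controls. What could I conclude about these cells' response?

Your wound assay uses cells on a flat surface, so it is fair to ask whether two-dimensional culture could create the effect. Treated and control cells share that geometry, however, and crossing Matrigel also requires movement through a matrix. Culture format limits extrapolation to the placenta, but doesn't undermine a comparison within this line.

Settled particles could also obstruct movement. Your dose gives very roughly 10 to 20 µg/cm², which should be a scattered deposit. It would need to block much of the membrane to explain a 40% fall, and simple obstruction wouldn't readily explain lower MMP-2. Fewer cells could mimic reduced movement too, but that would take a substantial deficit, and your counts and viability match.

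You could conclude that NIST 1648a at 50 µg/mL reduces HTR8/SVneo migration by about a quarter and Matrigel invasion by about 40%, with lower MMP-2 protein and no detectable cytotoxicity or growth inhibition. Some of the invasion deficit probably reflects slower movement. Reduced MMP-2 is a plausible further contributor, though showing that it is causal would take activity measurements and a rescue experiment.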